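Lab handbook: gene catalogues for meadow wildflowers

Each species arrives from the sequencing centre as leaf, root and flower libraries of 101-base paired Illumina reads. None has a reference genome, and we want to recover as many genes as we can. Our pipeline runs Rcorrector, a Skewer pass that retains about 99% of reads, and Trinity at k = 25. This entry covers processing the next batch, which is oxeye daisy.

1. Confirm which assembler will receive the reads. Light trimming becomes a hazard with SOAPdenovo-Trans at k = 25, where it can forfeit about half the recoverable BUSCO genes and a Q15 sliding window is warranted. This pipeline uses Trinity, which tolerates lightly trimmed reads, so run it as it stands.

2. Correct the raw reads with Rcorrector, because this generally improves completeness. Archive the originals for variant analysis, since correction can erase real differences between gene copies in polyploids.

3. Remove adapters with the usual gentle Skewer pass. Keeping nearly all the reads preserves coverage. Harder trimming would give a somewhat cleaner assembly at a small cost in genes, and genes are our priority.

4. Assemble with Trinity using all three tissues, because additional libraries contribute additional genes.

5. Record BUSCO recovery, the share of transcripts with complete open reading frames and the fraction of reads mapping back. These routine checks show whether the catalogue represents the libraries well. If they are satisfactory, proceed to annotation.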